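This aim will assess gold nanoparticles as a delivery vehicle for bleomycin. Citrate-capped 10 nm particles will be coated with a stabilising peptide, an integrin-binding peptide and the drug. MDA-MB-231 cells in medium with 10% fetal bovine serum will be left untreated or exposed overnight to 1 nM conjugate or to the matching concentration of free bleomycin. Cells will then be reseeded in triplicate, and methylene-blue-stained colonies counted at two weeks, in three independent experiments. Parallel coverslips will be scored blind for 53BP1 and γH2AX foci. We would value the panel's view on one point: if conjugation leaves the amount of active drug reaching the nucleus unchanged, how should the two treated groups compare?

The two treated groups should show about the same colony survival and the same numbers of 53BP1 and γH2AX foci, within experimental error. Bleomycin kills mainly by breaking DNA, so equal active drug in the nucleus should produce equal damage.

The carrier could separate the groups if it were toxic in its own right. However, 1 nM of 10 nm particles is only roughly 6 μg of gold per mL, and the metal is quite inert at this size. An overnight exposure to that dose, peptide-coated and in serum, is unlikely to cause appreciable killing or DNA breaks. Both groups should therefore show a similar rise in foci and fall in colonies relative to untreated cells.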